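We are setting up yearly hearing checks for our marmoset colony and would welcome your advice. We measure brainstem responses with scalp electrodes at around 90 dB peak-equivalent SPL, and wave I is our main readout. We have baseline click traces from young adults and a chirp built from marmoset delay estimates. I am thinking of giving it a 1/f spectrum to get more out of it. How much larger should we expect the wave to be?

It may be no larger. In humans, high-level chirps seem to shrink the basal responses on which wave I depends, probably because low frequencies spreading to the base no longer coincide with its own frequencies. A 1/f spectrum aggravates this and adds no percentage gain apically, so even wave V benefits less than with white. That evidence is slim, and marmosets may differ, so test both spectra.

Give each chirp a click with the same energy and magnitude spectrum. Record both in quiet and with spectrally matched highpass noise at octave-spaced cutoffs from 0.5 kHz, continuing above 8 kHz to cover marmoset hearing. Subtract each response from the next less masked one. Your click traces alone cannot predict the shrinkage, however you shift them.

Align the paired band waveforms, integrate absolute amplitude around your animals' wave I, and find 100 × (chirp − click)/click, bootstrapping over animals. Basal values below zero signal a loss competing with synchronization. Confirm that they fit the broadband result, and recheck as the animals age, since hearing loss could alter the ranking.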